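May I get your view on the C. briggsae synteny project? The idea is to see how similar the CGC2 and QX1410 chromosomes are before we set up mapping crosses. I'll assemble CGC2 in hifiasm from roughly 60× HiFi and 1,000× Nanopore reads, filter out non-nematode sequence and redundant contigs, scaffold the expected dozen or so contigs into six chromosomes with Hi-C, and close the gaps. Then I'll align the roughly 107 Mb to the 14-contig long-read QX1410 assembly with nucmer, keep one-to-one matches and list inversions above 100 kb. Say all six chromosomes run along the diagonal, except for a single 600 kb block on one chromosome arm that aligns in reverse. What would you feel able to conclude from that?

It helps to ask which step could turn 600 kb around. Extraction and shearing break DNA, and library ligation makes occasional chimeras, but these are scattered events that cannot produce two consistent junctions at your coverage. Removing contaminants or redundant contigs can lose sequence, and one-to-one filtering can misassign repeats, but neither should reverse a long run of unique matches.

Scaffolding is the credible route. Hi-C crosslinking and ligation record proximity, so a short contig can be oriented wrongly, and gap closing can then conceal the joins. The same orientation concern applies to QX1410. However, there are only about six joins in your assembly and eight in that one, with contigs averaging roughly 8 to 9 Mb. The block would essentially have to be its own small contig. It is more likely to lie inside long contigs in both, where a false flip would generally require near-identical inverted repeats too long for the reads to resolve. The arms are repeat-rich, but most repeats are well within long-read reach.

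I would conclude that the strains are collinear at the 100 kb scale across the aligned sequence, apart from one probably real inversion of about 600 kb. Confirm it from existing data by comparing both breakpoints with the original contig ends and checking that each strain's reads span its own junctions into unique sequence. The comparison doesn't tell you which orientation is ancestral. Go ahead with the crosses, expecting few recombinants within and immediately around that block, which covers about 0.6% of the genome.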